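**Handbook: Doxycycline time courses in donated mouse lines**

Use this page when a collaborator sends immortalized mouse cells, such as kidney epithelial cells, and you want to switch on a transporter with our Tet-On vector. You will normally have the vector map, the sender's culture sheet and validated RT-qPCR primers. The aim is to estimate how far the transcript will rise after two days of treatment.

1. Find out how the line was immortalized before predicting anything. A Tet-Off system can leave the activator tTA, which drives our vector without doxycycline.
2. Test parental cells with a Tet-responsive reporter lacking rtTA, because records can be incomplete. Strong, doxycycline-suppressed signal indicates tTA.
3. If it is active, expect a high baseline and probably little rise, since the drug merely exchanges tTA for rtTA. Confirm this inference with treated and untreated wells.
4. For timed expression in such cells, use a cumate switch, which tTA does not control.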